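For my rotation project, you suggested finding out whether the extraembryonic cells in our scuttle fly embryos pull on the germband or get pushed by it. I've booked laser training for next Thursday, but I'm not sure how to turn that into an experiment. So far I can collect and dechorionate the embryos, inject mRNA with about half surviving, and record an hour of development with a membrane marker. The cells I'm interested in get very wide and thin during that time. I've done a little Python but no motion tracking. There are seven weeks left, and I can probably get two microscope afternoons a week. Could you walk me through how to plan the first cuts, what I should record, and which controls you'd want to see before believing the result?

Start by testing whether the cells are under tension. Co-inject histone mRNA in a second colour, because in thin, overlapping cells nuclei can lie beneath junctions, and hitting one may cause outward movement that mimics tension. This is uncertain in scuttle flies, so compare cuts over and away from nuclei.

On Thursday, find the lowest power that reliably cuts, then try 20 µm lines near the germband, parallel or perpendicular to its edge, one per embryo. Take stacks before and after, shorten or move lines to miss nuclei, and report hits separately, scored blind. Record five seconds before and thirty after, at two or more frames per second. Measure initial recoil with Fiji kymographs, aiming for ten stage-matched embryos per orientation.

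Recoil after parallel cuts that spare nuclei means tension across the boundary, whereas pushing predicts little opening or inward movement. To learn who moves whom, sever the connection and film for an hour. A germband that slows suggests it was being pulled.

I'd want injected uncut embryos, low-power shams, equal wounds elsewhere, and a known tense tissue as a positive control. Allow two weeks for practice, three for data and two for analysis.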